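Anyone running a western blot would assume that an inhibitor blocks its enzyme and leaves the amount alone. Yet CHIR99021 can deplete its target, GSK3β. Divide the phosphorylated form by that dwindling total, and phosphorylation seems to rise with no extra phosphorylated protein.

RNA sequencing has a similar weakness. Counts are scaled as though every gene grew in step with total reads. Many don't, and two unrelated genes can emerge correlated. In both cases, the behaviour of the yardstick gets mistaken for a finding.

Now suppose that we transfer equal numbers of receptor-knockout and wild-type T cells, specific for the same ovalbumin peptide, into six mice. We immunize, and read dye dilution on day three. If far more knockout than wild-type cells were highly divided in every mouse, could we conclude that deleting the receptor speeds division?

Our yardstick, like total enzyme or total reads, may not behave as assumed: these wild-type cells share antigen-presenting cells with the knockouts. If they're crowded out, we'll mistake their slowing for knockout acceleration. That happens with one receptor in mouse B cells. In T cells it's a suspicion to test.

So far, we could claim only an advantage over competing wild-type cells, which aren't a fixed baseline. To say more, give six further mice wild-type littermate cells mixed with the same reference preparation. Compare knockout with littermate, then reference with reference, each with a confidence interval. Merely subtracting the control gap would leave any suppression of the neighbours inside your answer.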